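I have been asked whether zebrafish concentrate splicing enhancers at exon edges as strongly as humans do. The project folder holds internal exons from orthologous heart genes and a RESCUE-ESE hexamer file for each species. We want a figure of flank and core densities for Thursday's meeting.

First I must test whether each list fits its own species' exons. The zebrafish hexamers are mostly C-rich and A-poor, unlike many verified enhancers, and could turn enrichment into apparent depletion. I'll tally bases, regress amino acid frequencies on distance from the edge, and rank-correlate those slopes with each amino acid's codon overrepresentation in the hexamers. I want a negative correlation. If the species' slopes match but the fish list gives a positive one, I'll scan both with shared and human hexamers, once those pass the same check.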